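Error bars describe only what was allowed to vary. When every replicate goes through the same procedure, uncertainty about that procedure is left out, and changing it can move the answer far outside the interval.

Brain imaging under ketamine provides an example. Coupling between regions mostly rises if scans are cleaned using heartbeat and breathing records, but mostly falls if noise is identified by its spatial pattern. Drug-related artefacts may survive the first treatment, or the second may remove real signal. Statistics across volunteers under either treatment give no warning.

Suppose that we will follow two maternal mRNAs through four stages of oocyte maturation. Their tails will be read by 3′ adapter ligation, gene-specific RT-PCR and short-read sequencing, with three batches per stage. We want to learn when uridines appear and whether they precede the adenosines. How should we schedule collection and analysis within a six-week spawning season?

The batches, like the volunteers, vary while the processing stays fixed, so their agreement cannot vouch for it. This particular processing can show uridine about as often as adenosine at the start of the tail where other methods find little enrichment. The evidence covers few transcripts and the reason is unknown, but we could wrongly conclude that uridine is added first.

The imager can clean old scans again at any time. A library's bias may already be built into its reads, so our check needs material collected before the season ends. Reserve RNA from every stage for ribodepleted RNA-seq, and schedule that sequencing ahead of interpretation. Seek a few dozen junction-spanning reads per transcript and stage, and compare uridine frequency and position between methods. Only if junction uridine replicates should we search individual reads for U followed by A and propose an order of addition.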